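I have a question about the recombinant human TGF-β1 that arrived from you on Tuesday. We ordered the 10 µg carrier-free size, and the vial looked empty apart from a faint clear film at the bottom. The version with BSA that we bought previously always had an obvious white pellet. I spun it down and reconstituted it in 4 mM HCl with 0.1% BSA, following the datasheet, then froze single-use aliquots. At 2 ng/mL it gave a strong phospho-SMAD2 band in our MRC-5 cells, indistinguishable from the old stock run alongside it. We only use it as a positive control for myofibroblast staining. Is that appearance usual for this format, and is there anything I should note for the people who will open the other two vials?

Yes, that appearance is normal for the carrier-free format. The white pellet in your earlier vials was mostly BSA, and 10 µg of protein alone often dries to a clear film or is invisible. Your reconstitution was right, and a phospho-SMAD2 response matching the old stock shows that the protein is active, so you can go ahead and use it as your staining control.

For the other two vials, I would leave this note on the box: "Vial may look empty, which is normal. Spin before opening. Reconstitute in sterile 4 mM HCl with 0.1% BSA at the datasheet concentration, gently rinsing the bottom and walls. Allow a few minutes to dissolve and do not vortex. Freeze single-use aliquots, ideally in low-binding tubes."

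The point to stress is the diluent, because TGF-β1 dissolves poorly at neutral pH and sticks to plastic, so plain PBS or water can cost you activity. Keep the unopened vials frozen as the datasheet directs until they are needed, since the dry protein keeps longer than the solution. Adding the lot number, stock concentration and your 2 ng/mL result to the note will give the next person a useful reference.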